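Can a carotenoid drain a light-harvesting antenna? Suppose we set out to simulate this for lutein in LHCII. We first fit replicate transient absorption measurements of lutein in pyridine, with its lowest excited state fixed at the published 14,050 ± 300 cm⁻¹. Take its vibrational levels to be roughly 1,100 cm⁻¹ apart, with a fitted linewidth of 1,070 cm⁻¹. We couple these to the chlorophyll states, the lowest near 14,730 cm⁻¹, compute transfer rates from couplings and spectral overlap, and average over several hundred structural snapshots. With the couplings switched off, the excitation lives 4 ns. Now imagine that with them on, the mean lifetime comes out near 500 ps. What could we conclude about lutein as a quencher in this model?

If this prediction proved wrong despite good fits and a correct 4 ns baseline, I would look at the inputs that neither check tests.

One is lutein's energy, which you fixed and which the protein could shift. Its origin lies 680 cm⁻¹ below the lowest chlorophyll state, with the next level about 420 cm⁻¹ above that state. However, the 1,070 cm⁻¹ linewidth nearly equals the level spacing, so the levels merge into a broad band with no sharp resonance to hit or miss. A 300 cm⁻¹ shift might change the rate by tens of percent, or roughly twofold at worst. Your added decay rate is about 1.75 per nanosecond, and even halving it leaves a lifetime near 900 ps.

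The other is the coupling scale for this nearly dark state, which switching the couplings off cannot validate. Rates scale with its square, so halving the couplings would give roughly 1.5 ns. That affects the precise lifetime, but largely erasing the quenching would take an overestimate of fourfold or more, and nothing here points to one.

You can conclude that lutein is an effective quencher in this model, shortening the lifetime eightfold and draining roughly 87% of excitations, and that this survives the stated energy uncertainty. Whether it drives regulated quenching in leaves is a separate question.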